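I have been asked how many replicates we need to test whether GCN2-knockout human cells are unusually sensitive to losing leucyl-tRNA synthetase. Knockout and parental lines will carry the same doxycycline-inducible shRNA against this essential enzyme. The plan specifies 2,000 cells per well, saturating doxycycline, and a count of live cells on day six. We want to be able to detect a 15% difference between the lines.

Before calculating power, I need a reason to think that the difference will exist under these conditions. We are comparing resilience with the insult turned all the way up. A protective response can probably carry a cell through a moderate deficit in something essential, whereas a severe deficit defeats it regardless.

If saturating doxycycline strips out too much synthetase, the parental cells may gain nothing from their GCN2. The gap would shrink towards zero, and extra replicates would only make us more confident in dismissing a real sensitivity. I don't know that this hairpin is so potent, but I should find out first.

Since maximal knockdown could kill both lines equally, the replicate number will have to wait for an induction titration. I'll run the parental line through a doxycycline series at fixed seeding density and timing, looking for two doses that lower the live count clearly but modestly. Then I'll pilot both lines at those doses and at saturation, each beside an identically induced non-targeting hairpin, and check by qRT-PCR that knockdown is similar. If saturation conceals a difference, the fractional losses should separate at the lower doses. I'll calculate the number of independent replicates from the variation between runs at partial knockdown.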